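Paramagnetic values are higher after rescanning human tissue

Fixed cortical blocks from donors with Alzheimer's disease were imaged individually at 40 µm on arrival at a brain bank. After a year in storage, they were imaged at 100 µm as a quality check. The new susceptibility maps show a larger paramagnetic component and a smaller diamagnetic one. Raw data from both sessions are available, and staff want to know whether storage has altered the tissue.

Rule out the change in voxel size first. Cancellation within large voxels might seem unable to increase either component. Yet in fixed amyloid mouse cortex, coarsening the input to DECOMPOSE-QSM elevates paramagnetic susceptibility (PCS) while depressing diamagnetic magnitude (|DCS|). Support for this is limited, and human tissue, iron-dominated plaques or other algorithms may respond differently, so test your blocks directly.

Crop the arrival k-space to 60, 80 and 100 µm without changing the field of view. For each size, repeat phase unwrapping, background removal, inversion of each echo and source separation. Preserve the kernels' physical dimensions. Do not substitute smoothed component maps, which bypass the stages where the bias develops.

Using one gray matter region per block, clear of vessels and artifacts, chart both components, net susceptibility and the fraction |DCS|/(|DCS|+PCS) across sizes.

If the arrival data at 100 µm resemble the rescan, resolution is enough to explain the change. Investigate storage or other session differences only for what remains, and use one voxel size for future checks.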